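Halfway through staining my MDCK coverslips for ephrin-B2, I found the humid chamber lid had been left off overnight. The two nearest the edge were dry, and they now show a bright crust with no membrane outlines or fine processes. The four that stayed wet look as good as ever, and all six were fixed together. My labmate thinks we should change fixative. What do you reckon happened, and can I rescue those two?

Those two dried out, which deposited antibody and salts on the cells and damaged the membranes. Keep your fixative, since the four wet coverslips show that it works.

I wouldn't expect a real rescue. Three 10 minute washes in PBS with 0.1% Tween 20, then an overnight PBS soak at 4°C, may lift some crust, but collapsed processes won't recover. Leave both out of the analysis, finish the good four, and seed replacements now if you lost a condition, with a control to stain alongside.

Next time, put each coverslip cells down on 50 µl of antibody on Parafilm, surround them with wet tissue, and tape the lid shut. During washes, change one coverslip at a time so none sits dry.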